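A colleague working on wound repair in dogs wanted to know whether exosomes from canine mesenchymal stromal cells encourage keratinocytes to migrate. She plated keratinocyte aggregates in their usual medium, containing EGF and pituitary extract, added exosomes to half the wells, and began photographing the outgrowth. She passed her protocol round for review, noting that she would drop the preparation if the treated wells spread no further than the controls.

Equal spreading would not justify dropping it. Keratinocytes release exosomes themselves, and together with this rich medium those could hide any benefit. The protocol should have included suppression and add-back. She should establish a non-toxic GW4869 dose that cuts vesicle output per cell, maintain it throughout, and give inhibited cultures either stromal exosomes or plain liposomes. The same pair should run in matched DMSO alone. Greater outgrowth with exosomes under inhibition would show that they support migration when the cells' own supply is low. Carrying this over from tumour cultures is an extrapolation, so the viability and secretion checks matter.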